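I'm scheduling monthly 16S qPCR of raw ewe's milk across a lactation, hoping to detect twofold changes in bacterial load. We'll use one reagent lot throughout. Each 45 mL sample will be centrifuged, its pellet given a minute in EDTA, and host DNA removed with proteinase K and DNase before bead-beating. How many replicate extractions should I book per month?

Kit variation often troubles long studies, but your single lot takes care of that.

Before counting replicates, notice that you rely on a short treatment to reverse compaction in a material whose composition changes. Incomplete reversal can create a bias that drifts with the samples, and replication won't average it away.

In cow's milk, spinning first makes a casein clot that probably interferes with proteinase K. Treating that pellet briefly yields three- to fourfold less signal than adding EDTA beforehand. Ewe's milk has more casein, and the amount shifts through lactation, so I suspect richer months could look falsely clean. That needs testing.

Book a pilot first. Split one milk into, say, four aliquots per order. For early addition, mix 45 mL with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before spinning. Include blanks and template dilutions. If sheep follow cows, these aliquots should give unclotted pellets and lower Ct values. If so, confirm that the dose also prevents clotting in rich, late-lactation milk, add EDTA first all season, and calculate your replicate number from that method's scatter.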